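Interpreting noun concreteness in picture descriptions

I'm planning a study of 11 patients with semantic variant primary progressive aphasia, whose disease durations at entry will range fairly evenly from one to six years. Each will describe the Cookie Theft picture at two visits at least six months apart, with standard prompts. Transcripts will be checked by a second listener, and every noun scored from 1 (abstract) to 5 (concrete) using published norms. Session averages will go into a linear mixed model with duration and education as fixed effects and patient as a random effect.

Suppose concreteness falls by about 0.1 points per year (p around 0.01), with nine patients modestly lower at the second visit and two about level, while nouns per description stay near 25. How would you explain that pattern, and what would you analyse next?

With only 11 patients, I first wonder whether one person could be pulling the slope. That would require an extreme trajectory or an unusual patient isolated at one end of the duration range. Here durations are evenly spread, nine patients decline modestly and none clearly rises. Without a shared decline, I would expect rises and falls in similar numbers. One patient might alter the slope's size, but is unlikely to have created it, and the paired changes also argue against a purely between-patient effect.

Next I ask what moves the score. It responds to which nouns are spoken, and this picture mostly invites concrete ones. Replacing "stool" with "thing" might cost roughly 1.5 to 2 points, or about 0.07 in a 25-noun average. One or two such replacements a year could therefore supply the whole effect. Stable noun counts rule out simply saying less, but allow substitution. That is an expected expression of semantic loss, although it wouldn't demonstrate preserved abstract knowledge.

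I would read the pattern as a real, progressive shift away from concrete nouns, most likely because anterior temporal degeneration erodes knowledge of objects and their names, leaving vaguer, more familiar words. Next I would identify which nouns disappear and what replaces them, rescore without placeholders, and adjust for word frequency to see whether concreteness contributes independently. I would also separate baseline duration from time since entry, and relate individual change to naming, word comprehension and, if available, anterior temporal atrophy.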